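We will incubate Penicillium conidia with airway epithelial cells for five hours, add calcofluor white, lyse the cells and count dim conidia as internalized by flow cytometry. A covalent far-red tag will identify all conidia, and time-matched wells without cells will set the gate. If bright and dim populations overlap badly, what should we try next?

Host debris is the obvious worry, but the far-red tag excludes it. More troubling is that a missing signal decides the score, although stressed cells can simply stop staining. Cancer cells given high doses of the inhibitor FDI-6 often show no nucleus with a DNA dye, for unknown reasons, and get counted as gone.

Here the epithelium could supply the stress. It leaves external Aspergillus conidia dim, probably by arresting germination, so cell-free gates greatly inflate uptake. For Penicillium this is only a suspicion, which imaging should settle.

1. Fix parallel calcofluor-stained cocultures, including an early time point.
2. Outline host membranes with fluorescent wheat germ agglutinin, 5 µg/mL for 30 minutes.
3. Take full-depth confocal stacks and check whether external conidia are bright.
4. Report uptake as the fraction of cell-associated conidia lying wholly within a cell.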